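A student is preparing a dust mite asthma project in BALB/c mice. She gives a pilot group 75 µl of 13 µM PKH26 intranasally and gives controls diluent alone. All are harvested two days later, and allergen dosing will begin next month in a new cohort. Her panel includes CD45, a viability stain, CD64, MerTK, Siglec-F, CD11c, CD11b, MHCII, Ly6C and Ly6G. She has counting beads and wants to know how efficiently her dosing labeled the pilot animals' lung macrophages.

PKH26 fluorescence shows which cells hold dye at harvest, and during allergic inflammation these can include cells that were not originally labeled.

Question 1. Is a single early harvest enough for her purpose?

Yes. Additional specificity harvests matter when labeled mice undergo allergen challenge. Dendritic cells can then turn positive for a short time, possibly by engulfing labeled cells, even while monocytes and granulocytes remain negative. Her pilot animals never encounter allergen, and she is asking only about starting efficiency. There is no challenge period to miss, so the usual early measurement answers her question.

Question 2. How should she calculate efficiency?

First, she gates live, single CD45-positive cells. Second, she identifies macrophages by CD64 and MerTK, which separates them from dendritic cells. Third, she divides them into Siglec-F-high alveolar cells and Siglec-F-negative, CD11b-positive interstitial cells. Fourth, she sets a PKH26 threshold for each compartment from the diluent controls, because their autofluorescence differs. Fifth, she divides positive cells by all cells in each gate, separately for every mouse. Finally, she uses the beads to obtain labeled counts and reports counts and fractions with their spread between animals. The other leukocyte gates in the same files provide the routine check on initial specificity.

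Question 3. What would count as satisfactory labeling?

She should look for a clearly labeled majority of alveolar macrophages, consistent between mice. Around four fifths is a reasonable expectation at this dose, although the supporting evidence is narrow and her own measurement takes priority. Cells in the interstitial gate may label to a similar degree. She should record that value without treating it as a dosing failure, and inspect Siglec-F to make sure alveolar cells have not strayed into the gate. If labeling is reproducible, she can report the pilot as planned, with no additional animals.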